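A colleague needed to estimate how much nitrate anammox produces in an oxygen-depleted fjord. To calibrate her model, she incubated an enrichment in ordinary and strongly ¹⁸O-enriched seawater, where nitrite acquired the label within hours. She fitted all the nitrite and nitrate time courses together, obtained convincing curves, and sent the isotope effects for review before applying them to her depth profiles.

Add intermediate waters and fit every bottle separately before calculating the fjord budget. With rapid nitrite–water oxygen exchange, fitted effects can change with the label, and combining two extremes carries that bias into the budget. Run unlabelled, +25, +55 and +110‰ waters in triplicate. Plot each estimate against water δ¹⁸O, including the combined nitrate term, ⅔εoxidation + ⅓εwater, and pool only if no trend appears. Otherwise, favour the near-natural estimates, which may still be biased, and recalculate the budget across the whole range.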